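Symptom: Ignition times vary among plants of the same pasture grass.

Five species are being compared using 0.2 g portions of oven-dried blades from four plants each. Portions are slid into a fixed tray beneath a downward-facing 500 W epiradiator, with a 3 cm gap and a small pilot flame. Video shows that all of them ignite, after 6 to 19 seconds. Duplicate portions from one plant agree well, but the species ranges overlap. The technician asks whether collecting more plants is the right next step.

Collect more plants and leave the rig as it is.

Replication is unlikely to help when fine leaves lie directly on the hot disc and flame on arrival. In that case there is no delay to measure, and the heating must first be reduced. Here an air gap already separates the blades from the heater, and even the earliest flame takes 6 seconds. The timing is well resolved, and the agreement between duplicates points to ordinary variation among plants.

Average the duplicates for each plant and calculate the pooled within-species standard deviation, s. Choose the smallest difference worth detecting, d, in the same units. For a comparison of two species with 80% power at the 5% level, allow about 16 × (s/d)² plants per species. Allow more if you will correct for several comparisons, and treat the figure as approximate because s comes from few plants.

Run the new material in random order with the same drying, mass, gap and pilot flame. Then compare species by analysis of variance and report confidence intervals for the differences.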